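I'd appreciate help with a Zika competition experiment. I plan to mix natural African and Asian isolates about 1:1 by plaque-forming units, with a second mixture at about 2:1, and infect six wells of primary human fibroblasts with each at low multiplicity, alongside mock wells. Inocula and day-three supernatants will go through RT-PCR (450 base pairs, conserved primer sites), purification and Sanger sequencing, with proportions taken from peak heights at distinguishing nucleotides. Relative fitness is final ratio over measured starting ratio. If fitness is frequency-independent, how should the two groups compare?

Sanger peak heights are not exact molecule counts, because terminator incorporation and dye signal vary with the base and its sequence context. A true 1:1 mixture might therefore read as 1.3:1. However, you measure the inoculum and the output at the same positions with the same assay, so that roughly constant multiplicative bias cancels when you divide one ratio by the other. Conserved primer sites and a short amplicon leave little room for differential amplification, and measuring the starting RNA ratio also absorbs differences between the stocks in genomes per plaque-forming unit.

The cancellation would fail if one strain fell close to the trace background, roughly 5–10% of the signal. Your starting mixtures are aimed well inside the usable range, so it would take a large shift to get there, and you would see it in the traces.

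With frequency-independent fitness, the two groups should give the same relative fitness within experimental error. Their final ratios will differ, preserving the roughly twofold difference between the inocula. For example, if the African isolate has a threefold advantage, African-to-Asian ratios of 1:1 and 2:1 become 3:1 and 6:1, or 75% and about 86% African, and both give a fitness of 3.

Average the log fitness across informative positions within each well, then compare the two sets of six wells, reporting the difference with its confidence interval.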